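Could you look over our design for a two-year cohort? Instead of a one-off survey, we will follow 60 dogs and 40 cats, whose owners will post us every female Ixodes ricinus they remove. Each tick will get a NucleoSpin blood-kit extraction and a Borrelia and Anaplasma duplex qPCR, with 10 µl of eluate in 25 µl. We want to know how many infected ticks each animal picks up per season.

Following individual animals doesn't change the extracts, and at that volume they can shut down detection, flat ticks included. An exposed pet could look unexposed. Because findings vary between laboratories, take about 20 of your first negatives and run them with both targets spiked in, at 10 µl and 2 µl, alongside the spike alone. Tally failed reactions by target. If none is inhibited, continue with occasional checks. If the smaller volume removes the failures, repeat every negative result at 2 µl before adding up each animal's infected ticks.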